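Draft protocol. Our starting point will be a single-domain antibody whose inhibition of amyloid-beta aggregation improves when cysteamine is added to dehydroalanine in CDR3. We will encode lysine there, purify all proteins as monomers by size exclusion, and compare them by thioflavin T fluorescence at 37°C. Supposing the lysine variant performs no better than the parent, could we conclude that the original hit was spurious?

Comments. Clumped antibody would be the usual worry, but the size exclusion step deals with that.

More important is that a product of one route is being used to verify a product of another. A route can alter more than the group it installs, so a failed copy need not discredit the original. Here translation gives only the L residue, whereas addition to dehydroalanine gives a D/L mixture. The D form might be the active one, or the reactions might rearrange the loop, though neither is established. You could therefore discard a real inhibitor.

Lysine can fail to reproduce a cysteamine adduct's gain, even after identical treatment, although how often is unknown. Judge the hit on the chemically made protein:

1. Prepare fresh adduct, confirming conversion by LC-MS.
2. Take some lysine variant through the same reactions, to test whether treatment alone helps.
3. Assay parent, adduct, and treated and untreated lysine variant in one dilution series.
4. If only the adduct improves on the parent, keep the hit and continue making it from the cysteine precursor.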